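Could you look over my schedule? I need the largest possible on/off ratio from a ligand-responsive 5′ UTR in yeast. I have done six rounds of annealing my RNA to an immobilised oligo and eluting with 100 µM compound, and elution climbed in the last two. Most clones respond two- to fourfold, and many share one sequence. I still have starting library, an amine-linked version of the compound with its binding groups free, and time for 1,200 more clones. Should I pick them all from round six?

I would save most of those wells for a second selection. Your protocol keeps only RNAs that anneal, so it discards aptamers whose own structure occupies the docking site. Your best regulator could be among them, and further picking will mostly return the sequence you already have.

1. Stop the capture rounds and keep your best clone as a benchmark.
2. Couple the derivative to resin and take the starting library through about ten rounds of column SELEX. Preclear on blank resin, bind, wash with twelve column volumes and elute with 500 µM compound. Wash harder after enrichment appears, and freeze every round.
3. Clone rounds six, eight and ten, presort for expression without compound, and test 100 each. Score untreated over treated expression, normalised to a constitutive fluorophore.
4. Put your remaining 900 into rounds eight and ten, even if they look dead. This matters most, because columns reward binding and switches will be scarce.
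5. Retransform outliers, check dose response and specificity, and vary their closing stems.

Evidence for the payoff is slim. An annealing test on each hit will show whether your first selection could have kept it.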